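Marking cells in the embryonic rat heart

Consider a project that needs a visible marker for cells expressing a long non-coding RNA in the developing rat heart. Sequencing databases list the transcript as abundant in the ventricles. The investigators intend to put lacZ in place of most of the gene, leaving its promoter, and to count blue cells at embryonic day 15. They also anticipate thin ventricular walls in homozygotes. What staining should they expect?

X-gal staining records the enzyme made by an engineered allele, and that allele need not be expressed like the gene it replaces. Neither abundant RNA nor a mutant phenotype is therefore enough to predict blue ventricles.

Mouse Hotair shows the distinction. A 2.3 kb lacZ replacement from exon 1 leaves the upstream sequence intact and alters the tail vertebrae, yet fails as a reporter. A 0.43 kb replacement from exon 2 causes the same alteration and stains embryos faithfully. At many other mouse lncRNA genes, however, exon 1 replacements give specific embryonic staining. The rat design is thus reasonable and may well stain, with reporter failure a risk to check before any cells are counted.

Begin with the exact allele. Write down its breakpoints, the exons and introns it retains, and its lacZ junction, and consult any staining record. A line already validated in day 15 heart needs no redesign, whereas a new one needs a pilot.

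For the pilot, collect day 15 heterozygotes and wild-type littermates. Stain their hearts in one batch with tissue from a proven lacZ line. The littermates reveal background, and the proven line tests the procedure. Locate the endogenous RNA by in situ hybridization in hearts of the same age.

Then read the results together. If the positive control is blank, correct the staining procedure and repeat. If stain and RNA occupy the same regions, the reporter is valid at that stage. If the RNA is present and the controls behave, but the stain is absent or misplaced, the evidence points to the allele.

In that last case, a replacement starting in exon 2 is the first thing to try, and it needs the same pilot. The RNA it retains might keep some function, so keep the fuller deletion as the null and compare ventricular walls in both lines. Count cells with whichever allele matches the endogenous RNA.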